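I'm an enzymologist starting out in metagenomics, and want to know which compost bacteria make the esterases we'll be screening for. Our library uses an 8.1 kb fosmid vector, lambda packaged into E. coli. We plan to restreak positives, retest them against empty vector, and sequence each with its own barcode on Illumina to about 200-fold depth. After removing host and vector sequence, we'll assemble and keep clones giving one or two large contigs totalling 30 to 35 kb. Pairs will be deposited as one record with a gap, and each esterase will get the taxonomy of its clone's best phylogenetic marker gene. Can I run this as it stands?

Could a positive be a host artefact or a mixed colony? Restreaking and retesting against empty vector make both unlikely. Could reads be assigned to the wrong clone? Separate barcodes and 200-fold depth should leave stray reads as an obvious minority.

Does the size filter fit the vector? Lambda packages roughly 38 to 52 kb. Subtracting 8.1 kb, I expect inserts of about 30 to 44 kb. Your ceiling would therefore discard sound clones, perhaps most of them. It could also favour incomplete assemblies of longer inserts.

Why would a clone give two contigs? A repeat can break the assembly. Host filtering can remove conserved sequence from the insert. An assembler can also open the circle within the insert, so that trimming the vector leaves two pieces. All of these are harmless to taxonomy. But two contigs could also come from unrelated fragments ligated together, or from two partly assembled fosmids.

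Does a plausible total length exclude that? No. Packaging selects for length whatever the DNA's origin. Two shorter fragments can make a normal-sized insert, and they can even assemble as one contig. Good size selection makes this uncommon, but I don't know how strict yours was. The cost matters here, because a marker on one fragment would name the wrong organism for an esterase on the other. A gapped record would then make that link public.

So can you run it unchanged? I would make two changes. First, accept about 30 to 44 kb, which I am confident follows from the packaging limits. Second, verify the link between marker and esterase before transferring taxonomy. Assemble with the vector retained, close any gap by PCR or long reads, and check that the intervening genes agree in taxonomic affinity. Where that fails, deposit the contigs separately and classify the esterase from its neighbouring genes, only to the rank they support.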